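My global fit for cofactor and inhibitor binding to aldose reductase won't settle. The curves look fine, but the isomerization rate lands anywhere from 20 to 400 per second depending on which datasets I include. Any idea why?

Most likely your data don't determine that rate. If the observed rate never approaches its plateau, the fit can trade weaker initial binding for faster isomerization and draw almost identical curves. At 400 per second, over half the amplitude also disappears in a 2 ms dead time.

To check, fix the rate at 10, 20, 50, 100, 200, 400 and 1,000 per second, refit everything else, and plot chi-square against it. Do this for the full collection and for each subset, and trust it over the reported standard errors. Flat profiles mean missing information, while sharp minima in different places mean the datasets disagree or the model is wrong.

- If the profiles are flat, constrain the fit with independently measured Kd values and off rates, remembering that an equilibrium Kd covers both steps. Then extend the ligand concentrations until the observed rate bends over.

- If the minima split by day or prep, suspect active concentration or signal scaling. Share the rate constants, but give each trace its own offset and each session its own scale factor. Check for copurified nucleotide, which aldose reductase holds tightly, and correct for NADPH inner filtering.

- If they split by experiment type or inhibitor, one parameter may be covering two processes. The enzyme clamps a loop over its cofactor, and inhibitor binding can be followed by a separate rearrangement or proton transfer that caps the rate however much inhibitor you add. A clamp that precedes inhibitor binding must have the same constants with every inhibitor, so share those and try giving the slower inhibitors their own later step. NADPH and NADP+ complexes also need separate constants, since many inhibitors distinguish between them.

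For the next attempt, I'd fit cofactor binding alone, then inhibitor binding to enzyme presaturated with fresh cofactor, and combine them only when each is stable. Weight traces by their measured noise, include the dead time, and enforce detailed balance around any closed cycle. Logarithmic time sampling helps keep long tails from swamping the first few milliseconds.

If the profile still has no upper bound, report a lower limit alongside the overall affinity, or repeat the series at 5 to 10 °C to bring the step within reach.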